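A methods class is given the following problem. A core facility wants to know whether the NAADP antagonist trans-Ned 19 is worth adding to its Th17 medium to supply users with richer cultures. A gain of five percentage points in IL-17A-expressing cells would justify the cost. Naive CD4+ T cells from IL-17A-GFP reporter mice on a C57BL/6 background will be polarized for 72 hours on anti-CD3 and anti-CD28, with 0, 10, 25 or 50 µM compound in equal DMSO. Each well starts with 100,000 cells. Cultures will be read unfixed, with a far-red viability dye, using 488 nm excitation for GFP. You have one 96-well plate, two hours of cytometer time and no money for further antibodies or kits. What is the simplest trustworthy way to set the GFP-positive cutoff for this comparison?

The tempting choice is to set one gate on DMSO-treated negative cells and apply it everywhere. That works only if Ned 19 leaves the green background unchanged.

Equal DMSO takes care of the solvent, and your far-red dye excludes dead cells with little spill into GFP. Ned 19 itself, however, is fluorescent. It is excited mainly in the ultraviolet, which argues against interference at 488 nm, but that describes the fresh compound. Your cells will spend 72 hours in up to 50 µM of a substance that enters acidic compartments. Accumulated material, oxidation products or altered lysosomes and cell size could raise their green background. This is only a risk, but it would increase with dose and could mimic your five-point gain.

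Adding compound just before acquisition would miss those slow changes. Reporter cells grown without polarizing cytokines would get the full exposure, but may differ in background and express some GFP. Ordinary C57BL/6 cells polarized alongside yours avoid both problems and require only a spare mouse's cells and your existing reagents.

Triplicates take 2 genotypes × 4 doses × 3 = 24 wells. At three minutes each, that is 24 × 3 = 72 minutes, within your booking.

So culture nonreporter naive CD4+ cells on the same plate, under identical Th17 conditions, at every dose for the full 72 hours. With fixed instrument settings, gate live singlets, put each dose's cutoff at the 99.5th percentile of its nonreporter control, and apply it to the matching reporter wells. If the cutoffs coincide, use one gate.

I expect any shift to be modest, though I cannot predict its size, and I am confident this control would expose one that matters. Record live GFP-positive cell numbers too, since selective death could raise the percentage without giving your users more Th17 cells.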